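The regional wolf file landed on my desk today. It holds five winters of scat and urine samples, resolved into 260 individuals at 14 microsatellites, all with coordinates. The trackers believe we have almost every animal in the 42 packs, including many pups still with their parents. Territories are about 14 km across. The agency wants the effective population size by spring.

I'll use COLONY's full-likelihood sibship method, but those undispersed litters need thinning first. My instinct is to remove relatives over a generous distance, since fewer siblings should mean higher Ne. In a near-census, that can backfire. Going from 10 to 25 km can cut the estimate by a third or more, perhaps because it discards breeders settled next door.

So the territory sets my distance. I'll simulate pairs of known kinship from our allele frequencies, choose a first-degree threshold (perhaps 0.45), and drop one member of each qualifying pair only within 14 km. Then I'll run COLONY with a mating system suited to wolves, keeping sample size of the same order as Ne.

The evidence for this reversal is thin, so I'll also report runs at 10 and 25 km with their sample sizes. Equally sized random subsamples will help show whether simply losing animals explains any fall.

Finally, I need an outside check. Wolf Ne roughly matches pack number, so I expect something near 42. A value in the twenties would send me back to the cutoff.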